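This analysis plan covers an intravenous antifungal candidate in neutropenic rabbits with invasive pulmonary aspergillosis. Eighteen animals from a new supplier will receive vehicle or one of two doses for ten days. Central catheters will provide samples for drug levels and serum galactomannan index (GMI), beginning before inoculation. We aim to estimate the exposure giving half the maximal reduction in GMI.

**Eligibility.** No rabbit will be randomized until its baseline results have been reviewed. GMI can be persistently high without infection, imitating drug failure, and discovering this in a final assay would leave gaps we could not fill.

We will test before catheter placement and again within a day before inoculation. The prespecified limit will start from 0.5, checked against uninfected rabbits. Animals still positive on fresh serum will be replaced. Should a third fail, filling 18 places takes 27 on average, and 32 gives about 90% assurance. That fraction is poorly established, so the first shipment will guide purchases.

**Analysis set.** Later sera will be assayed together under code. Rabbits turning positive only after inoculation will remain. Any baseline-positive rabbit inadvertently treated will contribute pharmacokinetics but no GMI data, with exclusions made blind and tabulated by arm.

**Estimation.** Final GMI and area under the GMI curve, from a linked pharmacokinetic-pharmacodynamic model, will each be fitted against exposure X as E = E0 − Emax × X^H/(X50^H + X^H). The parameters are untreated response, maximal reduction, half-maximal exposure (X50), and slope (H). A sensitivity fit will restore excluded animals.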